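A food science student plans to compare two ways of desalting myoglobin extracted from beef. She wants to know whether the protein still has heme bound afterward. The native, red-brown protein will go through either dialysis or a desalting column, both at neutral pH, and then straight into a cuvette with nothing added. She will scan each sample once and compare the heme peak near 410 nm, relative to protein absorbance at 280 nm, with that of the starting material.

Question 1. When can a single early scan miss heme binding?

It can when the complex must first form. Purified Shewanella oneidensis HtpA, given hemin without reductant, takes over four hours to show its peak. The reductant dithiothreitol, at 5 mM, makes that peak earlier and larger.

Question 2. Does that problem arise here?

No. This myoglobin acquired its heme in the animal. She adds no hemin, so there is no binding reaction to await.

Question 3. How should she proceed?

She should blank with buffer, scan each sample once, and compare the ratios as planned.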